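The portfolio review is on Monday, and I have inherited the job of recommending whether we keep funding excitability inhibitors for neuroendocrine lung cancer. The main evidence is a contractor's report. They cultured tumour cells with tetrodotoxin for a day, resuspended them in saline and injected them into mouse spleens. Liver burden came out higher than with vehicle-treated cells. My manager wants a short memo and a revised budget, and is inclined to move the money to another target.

Our medicine would keep activity down while tumours grow. Did this experiment do that? The block ended when the cells went into saline, so all the growth happened after release. Cells that adapt to a day of silence can come back hyperactive, even inside an animal. The contractor may have tested stimulation, in which case heavier burden is compatible with a good target.

I will recommend deferring the decision and paying for a test in which inhibition lasts throughout growth.

The first budget item is a colony assay with vehicle, constant 1 µM tetrodotoxin, and a 24-hour exposure that is washed away. Non-excitable cells serve as the specificity control. A cheaper viability readout could stay flat and tell us nothing. I also want phospho-CREB measured before, during and at several intervals after exposure, ideally with electrical recordings, to see whether activity overshoots.

The second item is a line expressing luciferase and PSAM4-GlyR, a chloride channel opened by uPSEM817, because mice cannot tolerate silencing doses of tetrodotoxin. We must show that the ligand really quiets these cells, given their chloride gradient, and watch what happens when it is removed.

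The third is a mouse pilot crossing channel or no channel with ligand or vehicle. Dosing will be 0.3 mg/kg intraperitoneally on five days each week, with shorter breaks if removal provokes rebound. We care about outgrowth, so we start three days after injection. A claim about seeding would need coverage from injection itself.

I will support the target if confirmed, sustained silencing reduces growth and the controls are unaffected. The memo should admit that the animal evidence for this approach is slim and that rebound firing has been inferred without direct recording, so I cannot promise an effect size. Each of our own compounds will also need a washout check before we choose its schedule.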